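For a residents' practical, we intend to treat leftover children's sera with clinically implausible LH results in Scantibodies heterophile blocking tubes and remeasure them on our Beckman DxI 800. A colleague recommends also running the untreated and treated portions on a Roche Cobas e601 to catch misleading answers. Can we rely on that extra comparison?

Write each reading as hormone signal plus native interference plus any treatment artifact. Treated minus untreated then equals artifact minus interference removed, so blocking need not correct anything. On the DxI, roughly a quarter of such sera at least double falsely, a few tenfold to fortyfold. On the e601 they barely change. A rise confined to the DxI therefore exposes the artifact, making this a serviceable check, though it does not certify the true concentration. Have residents collect all four readings per serum, allow for ordinary method offset, and reject blocked values that climb well above the e601 pair.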